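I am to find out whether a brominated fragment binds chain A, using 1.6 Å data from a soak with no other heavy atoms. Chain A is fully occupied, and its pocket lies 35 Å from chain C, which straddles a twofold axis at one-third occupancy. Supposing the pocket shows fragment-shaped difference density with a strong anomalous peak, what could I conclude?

Most people would fear a buffer impostor, but nothing else in this soak would give that anomalous peak.

What catches my eye is two alternatives sharing one space. Averaging superimposes them, so features of one get credited to the other. Chain C will suffer this, and to assign its side chains I would rebuild it at full occupancy in a temporary tripled cell.

But that confusion arises only where the alternatives lie, and my pocket is 35 Å away in an ordered chain. Errors in C may add a little general noise, but cannot plausibly draw a fragment with a bromine peak there. I could conclude that it binds. I will fit it, refine its occupancy and validate it in the measured cell as usual.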